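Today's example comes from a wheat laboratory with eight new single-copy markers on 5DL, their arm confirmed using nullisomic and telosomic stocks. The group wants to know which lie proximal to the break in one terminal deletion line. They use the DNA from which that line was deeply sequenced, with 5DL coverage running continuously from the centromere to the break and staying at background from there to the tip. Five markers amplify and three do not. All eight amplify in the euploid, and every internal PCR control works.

Now, when would we hesitate to trust one line? We would hesitate if our knowledge of it came only from the microscope. A chromosome that looks simply truncated can have a tiny distal piece reattached, and markers on that piece pass for proximal ones. With such a stock, you add lines broken farther out and require a proximal marker to be present in all of them too.

But look at what we know about this DNA. It has been sequenced, and coverage never returns beyond the break. A retained distal segment would show up as an island of reads in that empty stretch, wherever in the genome it had become attached. There is no island. The line's content has therefore been established along the whole arm, far more finely than two extra lines and eight markers could manage.

So we read the gel in the ordinary way. The five markers that amplify are proximal to the breakpoint, and the three that fail are distal. The controls show that the primers and template work. This one line answers the question, and the group can record the assignments.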